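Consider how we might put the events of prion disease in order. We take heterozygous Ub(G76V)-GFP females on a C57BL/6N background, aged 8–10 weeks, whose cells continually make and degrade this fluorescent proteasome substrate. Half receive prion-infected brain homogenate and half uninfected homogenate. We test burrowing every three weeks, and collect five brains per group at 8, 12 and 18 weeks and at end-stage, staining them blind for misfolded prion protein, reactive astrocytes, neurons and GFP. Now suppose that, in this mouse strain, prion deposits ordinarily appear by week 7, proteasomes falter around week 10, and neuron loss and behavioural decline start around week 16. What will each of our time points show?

The reporter is itself a proteasome substrate, so we might wonder whether making it continually burdens the system and brings the disease forward. For that to matter, it would have to take up a substantial share of degradation capacity. It is one protein among thousands being turned over, however, and healthy cells clear it so efficiently that it is barely detectable. Our controls carry the same load, and the timings we have supposed already apply to this strain. We can therefore read our results from that timetable.

At 8 weeks after inoculation, we should find misfolded prion protein in the infected brains, perhaps with early reactive astrocytes around it, although our assumptions do not fix when these appear. GFP will be at control levels, neuron counts will be normal, and the mice will have burrowed normally.

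At 12 weeks, we should see heavier deposits, probably clear astrogliosis, and GFP accumulating in cells of the affected regions. Because the reporter normally turns over rapidly, two weeks is ample for it to build up where degradation has substantially slowed. Neuron counts and burrowing will still be normal.

At 18 weeks, we should find more deposits, gliosis and GFP, now with early neuron loss. Burrowing, still normal at week 15, should have begun to fall.

At end-stage, we expect extensive deposits and gliosis, marked neuron loss, GFP in many surviving cells of affected regions, and little burrowing. Controls should show no deposits, minimal GFP and preserved neurons and behaviour throughout.

We will thus recover the order: deposits by week 8, proteasome impairment between weeks 8 and 12, and then neuron loss and behavioural decline, both evident by week 18 and too close together for our sampling to separate.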